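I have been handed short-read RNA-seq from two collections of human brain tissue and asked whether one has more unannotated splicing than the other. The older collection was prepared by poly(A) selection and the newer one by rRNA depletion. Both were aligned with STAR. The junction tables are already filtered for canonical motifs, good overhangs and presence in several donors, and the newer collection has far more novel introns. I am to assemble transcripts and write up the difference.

What catches my eye is that the excess sits in the rRNA-depleted libraries, which retain intronic RNA full of repeats. When an unspliced repeat read mismatches the reference through polymorphism, editing or error, STAR can score it better by splitting it between nearby copies, inventing an intron. In brain, I should expect this in around 1% of spliced alignments after poly(A) selection, and five to eight times that after depletion. Our filters cannot settle it, because repeats can supply canonical motifs and long overhangs in every donor.

Before assembling, I will run EASTR on each sample, or reproduce its test:

1. I extract 100-base windows centered on both splice sites.
2. I align them in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Junctions without an alignment stay.
3. I take the central 30 bases of each aligned segment and build a hybrid of the 15 exonic bases on either side of the junction. I map all three end-to-end to the genome with Bowtie2 and count hits.
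4. Similarity extending at least seven bases on both sides of both sites, with starts offset by under 14 bases, is two-anchored. I flag those junctions if both segments map repeatedly or the hybrid maps contiguously.
5. Among the others, I keep likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. I flag the remainder only if both segments have roughly ten or more hits.
6. I remove the supporting alignments and screen the guide annotation too.

Removals should be overwhelmingly unannotated and score poorly in SpliceAI. I will compare assemblies before and after, inspecting losses in tandem gene families. Then I will report each collection's flagged fraction and recount distinct junctions. Only a remaining excess deserves biological discussion, and since the screen has little experimental validation, survivors remain unproven.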